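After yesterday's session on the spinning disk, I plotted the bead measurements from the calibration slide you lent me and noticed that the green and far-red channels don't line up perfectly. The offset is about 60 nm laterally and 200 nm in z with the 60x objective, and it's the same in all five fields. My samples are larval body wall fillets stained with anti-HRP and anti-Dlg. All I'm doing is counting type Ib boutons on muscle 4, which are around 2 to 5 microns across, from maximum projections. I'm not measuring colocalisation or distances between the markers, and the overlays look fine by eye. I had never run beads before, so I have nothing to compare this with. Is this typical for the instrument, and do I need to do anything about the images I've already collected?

Yes, those offsets are typical of a spinning disk with a 60x objective, and your existing images are fine as they are. Green and far-red light focus at slightly different positions, and the agreement across five fields points to ordinary chromatic shift.

A 60 nm lateral offset is below the optical resolution and only 1 to 3% of a bouton's diameter, while the 200 nm axial offset effectively disappears in a maximum projection. Neither will change your counts.

Keep the same settings, with a micron or so of stack above and below the terminal so that both channels are captured fully. Save the bead images with the date and objective as a baseline, which you could use for channel registration if you later measure colocalisation or distances.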